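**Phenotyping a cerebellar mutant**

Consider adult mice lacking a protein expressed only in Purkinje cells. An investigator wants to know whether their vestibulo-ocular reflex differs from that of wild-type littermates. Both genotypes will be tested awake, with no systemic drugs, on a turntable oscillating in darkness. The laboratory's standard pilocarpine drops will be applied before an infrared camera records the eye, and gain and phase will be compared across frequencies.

The standard preparation suits this experiment. Pilocarpine comes into question when mice also receive systemic scopolamine, after which it is anecdotally too weak to keep pupils trackable in darkness, and brimonidine/timolol drops are added for every group. These animals receive no muscarinic antagonist, so there is no reason to introduce extra eye medication.

Apply the same pilocarpine dose to mutants and littermates at the same interval before recording. Check pupil size and lost frames as in any session, and go ahead with the comparison of gain and phase using pilocarpine alone.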